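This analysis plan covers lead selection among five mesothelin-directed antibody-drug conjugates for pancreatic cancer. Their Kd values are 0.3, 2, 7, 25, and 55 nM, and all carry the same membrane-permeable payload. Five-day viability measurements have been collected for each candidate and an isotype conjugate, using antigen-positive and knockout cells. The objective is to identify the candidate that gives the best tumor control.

**Eligibility.** Candidates will advance on acceptable conjugate quality, internalization, and specific cell binding after conjugation, titrated well above Kd.

**Viability.** These data will describe payload sensitivity and background killing, with no selectivity threshold. Occupancy will be reported as C/(C + Kd), where C is the isotype IC50. When occupancy is low, nonspecific killing masks targeted killing, so even the best candidate in vivo could match the isotype.

**Efficacy.** All eligible conjugates and the isotype will enter xenografts at equimolar doses and matched drug loading. Doses will fall about threefold until candidates separate, with six to seven weeks of observation for regrowth.

**Distribution.** Tight binders tend to lodge near vessels and clear faster through their target. We will check this with tumor human IgG staining at 24–72 hours and blood sampling for at least three weeks.

**Decision.** Durable control at low doses and tolerability will determine the lead. Evidence favoring moderate affinity is limited, so the 25 and 55 nM candidates will be tested without presuming that they will win.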